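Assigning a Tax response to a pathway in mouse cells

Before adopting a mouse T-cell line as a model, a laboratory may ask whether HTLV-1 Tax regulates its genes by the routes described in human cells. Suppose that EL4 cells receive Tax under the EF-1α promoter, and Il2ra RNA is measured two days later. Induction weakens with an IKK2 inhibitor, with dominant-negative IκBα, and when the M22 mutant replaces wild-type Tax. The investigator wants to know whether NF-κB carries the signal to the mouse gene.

These results can be interpreted only at matched amounts of Tax protein. In human T-cell lines, NF-κB activity can stabilize Tax, and all three interventions can therefore deplete it. A gene induced by an entirely different route would then fail all three tests. Neither an NF-κB-independent promoter nor normal Tax mRNA protects against faster protein turnover, and a CREB reporter may stay active when little Tax is left.

Findings vary among laboratories and come from few cell lines, so establish whether the effect occurs in your mouse cells. The following controls are reasoned from the mechanism and have not been formally validated.

1. Divide every culture at harvest. Measure target RNA in one portion and Tax protein in the other, keeping the western blot within its linear range. If Tax is unchanged, the direct comparison stands.
2. Measure Tax mRNA too. A larger loss of protein than of transcript suggests a post-transcriptional effect, and a cycloheximide chase can test for instability.
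3. Where Tax has fallen, transfect uninhibited cells with decreasing amounts of wild-type plasmid, making up the total DNA with empty vector. Plot target induction against measured Tax protein.
4. Read from this curve the induction expected at each test sample's Tax level. Calculate the fraction retained as (observed fold change − 1) / (expected fold change − 1). A value near one means that depletion could account for the result, whereas a value far below one supports a further role for NF-κB. If expected induction is near baseline, the test is uninformative.
5. Follow a brief inhibitor time course to see whether nascent target RNA falls before Tax does.

Dividing induction by band intensity cannot replace the curve, because the response may be nonlinear. Pending these controls, attribute the weaker induction to reduced signaling, reduced Tax, or both.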